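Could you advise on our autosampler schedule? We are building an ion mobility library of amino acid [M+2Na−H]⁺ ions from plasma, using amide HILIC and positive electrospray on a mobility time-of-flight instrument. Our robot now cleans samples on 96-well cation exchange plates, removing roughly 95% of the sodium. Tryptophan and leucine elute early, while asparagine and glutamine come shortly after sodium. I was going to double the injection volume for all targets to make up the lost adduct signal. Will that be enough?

Keep the present volume for a first comparison, because asparagine and glutamine may give you more adduct signal than before. Their ions form in the wake of the sodium band, where ionization is strongly suppressed. Mobility separation happens afterwards and cannot undo that loss.

Think of each area as recovery multiplied by ionization efficiency and by the fraction carrying sodium. Your plates lower the fraction, but can raise efficiency by more, and the remaining sodium still supplies adducts. Only early, less polar targets like tryptophan and leucine are likely to weaken. Doubling every injection would also double the residual salt load.

Run plate-cleaned and precipitated-only portions of one pool at equal volume. Confirm sodium's position at m/z 226.95, then compare absolute areas ion by ion. This explanation is still tentative, so also feed labelled standards in after the column and calculate 100 × (extract signal / solvent blank signal) − 100 at each retention time. Negative numbers indicate suppression. Include a plate blank for plasticizers, and increase loading only for targets that actually fall short.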